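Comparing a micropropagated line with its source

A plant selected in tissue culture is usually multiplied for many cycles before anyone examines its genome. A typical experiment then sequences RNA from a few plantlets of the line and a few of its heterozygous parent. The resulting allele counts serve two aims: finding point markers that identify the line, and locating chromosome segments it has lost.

These aims need different rules. A point marker should appear in every replicate. Large deletions, however, can differ among plantlets and among their tissues, so demanding agreement can remove even the line's commonest deletion. Compare each sample individually with the parent, and retain runs of neighboring genes showing complete or partial allele loss, including runs seen only once. Confirm these in genomic DNA, with a copy number measurement. Finally, genotype dozens of plants to establish prevalence, and several organs per plant to reveal mixtures of cell lineages.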